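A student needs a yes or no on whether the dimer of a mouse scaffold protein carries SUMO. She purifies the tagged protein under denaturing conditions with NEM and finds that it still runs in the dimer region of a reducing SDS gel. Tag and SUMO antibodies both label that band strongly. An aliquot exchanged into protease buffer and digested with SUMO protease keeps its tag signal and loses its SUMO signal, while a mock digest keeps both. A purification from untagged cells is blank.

The answer follows from what must happen for an antibody to produce a band.

1. A specific signal requires that the protein reach the membrane, that some of it carry SUMO, and that the antibody reach that SUMO. Approximately, S = k × N × f × a, where k is detection sensitivity, N is the amount of protein, f is the fraction modified and a is epitope accessibility.
2. When S is undetectable despite ample protein and working reagents, either f or a could be near zero. This ambiguity arises with SDS-resistant oligomers, which can keep epitopes hidden. Resolving it requires prolonged incubation in reducing 2× SDS loading buffer, followed by probing of the monomers.
3. Here the SUMO antibody itself labels the intact dimer strongly. A product cannot be positive if any factor is zero, so both f and a exceed zero, provided that the signal is specific.
4. The digest establishes that specificity. SUMO protease removes the signal, whereas mock treatment leaves it. The tag persists, so loss of the scaffold does not explain the change.
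5. The remaining observations assign the signal to her protein. It survives denaturing purification, coincides with the tagged band and is missing from the untagged preparation.
6. Her question is only whether f exceeds zero, and that is now settled. Extended heating is unnecessary and could damage the sample.

She should keep her usual preparation and report that the dimer carries SUMO, showing the tag and SUMO blots with the digested, mock and untagged lanes together. Because k and a have not been measured, she should make no claim about what fraction of the subunits is modified.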